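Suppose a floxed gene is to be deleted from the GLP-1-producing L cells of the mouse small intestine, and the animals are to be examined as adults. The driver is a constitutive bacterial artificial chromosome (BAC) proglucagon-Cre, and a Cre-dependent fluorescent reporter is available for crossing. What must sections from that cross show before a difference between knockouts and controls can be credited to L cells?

Begin with how a cell becomes fluorescent. Cre recombines the reporter permanently, and daughter cells inherit the change. The labelled population at any age therefore includes every surviving cell that recombined, or whose ancestor did, whatever it expresses today.

With this driver, that population includes most L cells and also GLP-1-negative mesenchymal cells in the lamina propria, the connective tissue of the villus core. The check follows from these facts.

First, the usual figure, labelled L cells divided by all L cells, measures coverage. Stromal cells enter neither the numerator nor the denominator, so even perfect coverage says nothing about them. You must score the lamina propria as its own compartment, and this is the step that matters most.

Second, the pattern changes with age. Labelled stromal cells are undetected at birth, sparse at day 10, often clustered by day 18 and present in adults. An adult phenotype therefore calls for adult sections.

Third, deletion depends on a cell's history, so the reporter must record history too. A fluorescent protein driven directly by the proglucagon promoter shows current or recent expression and misses these cells. Use the Cre-dependent reporter.

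Fourth, the signal must be shown to require Cre. Stain duodenum from Cre-positive and Cre-negative littermates, both carrying the reporter, for the reporter and GLP-1. Reporter-positive, GLP-1-negative mesenchymal cells found in villus cores only with Cre demonstrate stromal labelling.

Fifth, the cells need identifying. Separate reporter co-stains with vimentin and α-smooth muscle actin are a workable addition. Each marks only some labelled stromal cells, and some L cells express vimentin, so judge position, shape and hormone staining together.

Finally, wherever Cre recombines the reporter, the floxed gene is also at risk. If labelled stroma expresses that gene, a sensible control is to see whether an epithelium-restricted driver reproduces the phenotype. Design the knockout on the assumption that some stroma is targeted, and require evidence beyond this driver before crediting L cells.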